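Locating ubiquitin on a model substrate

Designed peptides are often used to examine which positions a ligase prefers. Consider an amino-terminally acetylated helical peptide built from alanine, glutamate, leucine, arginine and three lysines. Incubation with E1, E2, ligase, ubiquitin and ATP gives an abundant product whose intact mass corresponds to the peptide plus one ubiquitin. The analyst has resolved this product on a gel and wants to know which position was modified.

Sample handling should follow from the bonds that the substrate can form. Where cysteine, serine or threonine might accept ubiquitin, the linkage may be a thioester or oxyester. Enough of either can survive a gel workflow for identification, provided the conjugate is plentiful and thiol reductants are omitted, but heat and prolonged mild alkali may deplete a scarce sample. Such cases justify charged E2 standards and gentler conditions.

This peptide contains none of those residues, and its amino terminus is blocked. Its single ubiquitin must therefore be joined to a lysine through a stable isopeptide bond, and the conventional procedure is appropriate.

Boil the product in reducing sample buffer, separate it and excise the band. Digest overnight with trypsin in 50 mM ammonium bicarbonate, then extract with 50% acetonitrile and 5% formic acid. Alkylation is unnecessary because neither partner contains cysteine. Search for a variable 114.0429 Da addition on lysine, allowing missed cleavages. Assign the position from an accurate precursor mass and fragments that distinguish the three lysines, and confirm its absence from a reaction lacking ATP.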